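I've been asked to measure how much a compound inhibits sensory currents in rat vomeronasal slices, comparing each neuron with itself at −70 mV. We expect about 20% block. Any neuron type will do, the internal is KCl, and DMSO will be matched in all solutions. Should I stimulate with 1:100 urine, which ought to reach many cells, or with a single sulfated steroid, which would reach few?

Most people would ask about solvent effects, but matched DMSO takes care of that. What bothers me is that my answer will be a small fraction of a signal whose size I haven't considered. An instrument's background noise doesn't shrink along with the signal, so a weak response can be easy to find and still useless for measuring a modest change.

In mouse slices, 1:100 urine gives only 2–4 pA at this voltage, and a fifth of that is comparable to the noise. If rat neurons are similar, I could collect plenty of responders and still dismiss a working inhibitor as inactive.

The mouse alternative is 17β-estradiol 3,17-disulfate (E1050), which at 10 nM gives around 500 pA in the rare apical neurons that respond. Nobody knows why the gap is so wide, and the evidence is thin even in mice, so I can't assume that it holds for rats or for other steroids.

I'll take the steroid route, starting with a pilot. I'll dilute E1050 to 10 nM on the day, screen the apical layer with focal 5 s pulses, and compare amplitudes with those evoked by urine. If rat responders give stable currents near 500 pA, I'll have about 100 pA of block to measure. Then I'll accept the slow screening, normalize each cell to its own control, and confirm recovery on washout.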